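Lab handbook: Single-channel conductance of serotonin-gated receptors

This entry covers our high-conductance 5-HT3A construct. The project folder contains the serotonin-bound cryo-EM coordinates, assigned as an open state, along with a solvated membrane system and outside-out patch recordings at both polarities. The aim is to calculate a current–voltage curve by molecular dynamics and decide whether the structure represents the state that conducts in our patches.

1. Settle the system with 5 ns of backbone restraint at 5 kcal/mol/Å², 20 ns of tapering and 25 ns free.
2. Run four unrestrained, field-free 1 µs trajectories, keeping only 0.25 kcal/mol/Å² agonist tethers. Never skip this. Deposited coordinates can pinch the extracellular side entrances despite an open pore, making inward current severalfold too small.
3. Monitor domain RMSDs, hydration, and pore, apical and lateral radii. Drop everything before the plateau, which may take over half the run.
4. Commit to two or more representative, hydrated snapshots now, so that currents cannot bias your choice. Collapsed pores are unusable.
5. Anchor each backbone to its snapshot at 5 kcal/mol/Å², because voltage can distort it. Treat the deposited model likewise to reveal what relaxation changed.
6. Apply E = V/Lz, where Lz is box height, at 0, ±100 and ±250 mV. Crossings are random, so collect at least three 150 ns runs each.
7. Compute net charge per time, and compare inward slope, outward slope and their ratio with the patches. One matching slope can conceal false rectification.

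This remedy has had little testing, and outward conductance may overshoot.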